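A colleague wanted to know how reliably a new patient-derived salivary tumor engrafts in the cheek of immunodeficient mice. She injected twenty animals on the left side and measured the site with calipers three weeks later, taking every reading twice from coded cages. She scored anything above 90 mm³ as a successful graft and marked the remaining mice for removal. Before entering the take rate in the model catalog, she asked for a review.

Scoring engraftment by a caliper cutoff is customary, but this cutoff lies where normal cheek tissue can supply nearly the whole reading. Small grafts sit within muscle, and the caliper jaws enclose both. Duplicates and coded cages leave that contribution intact, so some apparent successes may have no tumor.

She should keep all twenty mice and obtain head CT scans. An automated routine can align each skull, register the head to its reflection and subtract the uninjected side. Filtering the excess-thickness map and summing it, with correction for warping, estimates graft volume. She should inspect the overlays and count a take only above the detection floor, established by analyzing tumor-free mice blind. Taking caliper readings on those controls will also test her original cutoff. That check matters because experience with this approach covers few tumor models.

Without a scanner, she should follow every animal and report time to a large, unmistakable mass within welfare limits. The three-week readings should not later become treatment baselines or grounds for exclusion.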